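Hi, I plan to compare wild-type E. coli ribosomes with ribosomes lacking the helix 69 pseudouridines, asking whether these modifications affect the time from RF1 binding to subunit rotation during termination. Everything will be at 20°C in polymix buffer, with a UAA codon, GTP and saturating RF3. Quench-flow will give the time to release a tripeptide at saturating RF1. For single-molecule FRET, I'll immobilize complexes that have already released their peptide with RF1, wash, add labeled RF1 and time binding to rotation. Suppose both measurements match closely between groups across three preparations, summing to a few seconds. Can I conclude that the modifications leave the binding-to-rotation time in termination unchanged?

We want the interval that starts when RF1 binds a ribosome carrying peptidyl-tRNA and ends when that ribosome rotates. We can assemble it from two measurements if they cover the whole path, with the second beginning in the state where the first ends. Matching buffer, temperature and codon makes the rates comparable, saturating RF1 removes the wait for binding from the quench-flow time, and saturating RF3 removes the wait for its arrival. Three closely agreeing preparations also make a large hidden difference in either measured interval unlikely.

Now we look at the join. Quench-flow stops its clock when the ester bond is cleaved, since the quench frees the peptide whether or not it has left the ribosome. The FRET clock starts when a fresh RF1 binds a complex that lost its peptide earlier and has had the whole wash to relax. In real termination, the original RF1 stays bound through hydrolysis, and any peptide departure or rearrangement of RF1, tRNA or ribosome needed before rotation happens next. In our experiment, such a step could finish unobserved during the preparation. Rebinding might reproduce the state just after hydrolysis, but neither measurement tests that.

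Could the missing step be too short to matter? Our sum of a few seconds places no upper bound on time that neither assay records. Nor can we assume it is equal between groups, because helix 69 both contacts RF1 and forms an intersubunit bridge, just where a modification might affect the coupling of release to rotation.

We could conclude that hydrolysis and rotation after rebinding are unchanged, but the broader claim risks missing the very effect we are seeking. We should deliver labeled RF1, with RF3 and GTP, to immobilized complexes that still carry the tripeptide, and time the first productive binding through to rotation in both groups.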